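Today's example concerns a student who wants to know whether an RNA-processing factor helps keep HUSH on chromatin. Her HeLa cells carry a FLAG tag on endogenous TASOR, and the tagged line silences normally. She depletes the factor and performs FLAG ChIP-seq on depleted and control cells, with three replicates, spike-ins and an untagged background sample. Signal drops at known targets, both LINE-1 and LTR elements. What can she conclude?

She can conclude that HUSH occupancy has fallen. You would hesitate if she had followed MPP8, which also binds chromatin without HUSH, especially at TRIM28-bound LTR elements. There its signal can rise even as the complex departs, so you would need TASOR in each condition and a breakdown by TRIM28 occupancy. But her tag is on TASOR itself, the subunit that defines HUSH, and she measured it in both conditions. She should calculate log2(depleted/control) from the normalized signal, check agreement among replicates, and report the loss as usual.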